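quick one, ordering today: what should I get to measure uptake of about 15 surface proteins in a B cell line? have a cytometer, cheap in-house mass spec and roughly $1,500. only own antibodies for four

Order sulfo-NHS-SS-biotin and read uptake by mass spec. It can cover your targets in one experiment, whereas eleven more antibodies would probably exceed your budget. At rough prices, I'd get:

- 100 mg of sulfo-NHS-SS-biotin, for $300–450.
- Streptavidin or NeutrAvidin beads, for $250–350.
- MesNa and iodoacetamide, for $150.
- Sequencing-grade trypsin, for $150, unless your facility supplies it.

Use 10–20 million cells per sample and label with freshly dissolved reagent at 0.5 mg/mL in PBS for 30 minutes on ice. Quench with glycine, then warm for 0, 5, 15 and 30 minutes. Strip three times with cold 100 mM MesNa at pH 8.6, quench with iodoacetamide, lyse and capture. Run triplicates with unlabeled and unstripped controls. For each peptide, uptake is the stripped signal minus the stripped zero, divided by the unstripped total.

Run one surface-only sample first to see which targets you detect, since small or heavily glycosylated proteins can be missed. Keep the remaining money for targeted runs or an antibody against a missing one. Pilot the zero and 30-minute points too, since leftover surface biotin mimics uptake. If they're close, try masking it after stripping with free streptavidin (25–50 µg/mL, 30 minutes on ice), washing well before lysis. Results vary between labs, so check that the zero falls and uptake is preserved.

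Use your four antibodies to cross-check by flow: bind cold, warm, and detect what remains outside with a fluorescent secondary. Flow alone is better if you can borrow the other antibodies or cells are scarce, though antibody crosslinking can itself drive uptake.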